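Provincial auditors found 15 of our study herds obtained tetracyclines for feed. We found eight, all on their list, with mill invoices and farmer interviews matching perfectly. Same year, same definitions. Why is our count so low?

My best bet is that the other seven herds obtained tetracyclines outside the mills you checked, probably as premix or powder from their vet, or perhaps a distributor, and added it on the farm. Mill invoices would miss that, and farmers may forget a short outbreak treatment or not think of it as medicated feed. Your sources can agree perfectly because they share a blind spot.

The possibilities, likeliest first, are these:

- They mixed or top-dressed the drug themselves. Add veterinary prescriptions, dispensing and distributor records, and ask about outbreak treatments and anything added to feed or milk.
- They bought medicated feed or supplements from a second supplier, or received them on an integrator's account. List all suppliers for each age group and search by delivery address.
- They obtained the drug elsewhere but never fed it. If your interviews asked about use, those farmers would say no, so check remaining stock and record purchase and use separately.

The quickest test is to ask the auditors which record identified each of the seven, including product, seller, date and account holder. Packaged drug points to mixing on the farm, while finished feed from an unfamiliar seller points to a missing supplier. If the seller is one of your mills, check for second accounts and separately billed bags left out of your extract. Compare with your eight, which I'd expect all bought feed medicated at the mill.

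If the auditors can't share herd records, ask which types of source they searched, then get the farmers' consent to approach every practice they use. Match prescriptions, including handwritten ones and older ones still valid, to mill deliveries or vet and distributor sales, and list unfilled ones separately. Failing that, visit the feed stores with product photographs and talk to whoever does the feeding.

For now, describe your eight as a minimum, covering herds supplied through the surveyed mills. You detected 53% of the auditors' positives, but I wouldn't use that as a correction factor, because the numbers are small and their list may also be incomplete. Once you find the missing source, check it for every study herd and for other antibiotics. Even your eight may have obtained more than you recorded.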